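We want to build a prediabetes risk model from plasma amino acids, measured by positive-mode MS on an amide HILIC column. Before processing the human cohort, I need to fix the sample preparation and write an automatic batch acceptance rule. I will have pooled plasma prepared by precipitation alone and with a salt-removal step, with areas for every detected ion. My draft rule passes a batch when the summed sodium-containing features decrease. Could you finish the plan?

Change that rule first, because it could fail good batches. Cation-exchange cleanup reduces the sodium cluster peak more than tenfold, but most amino acids eluting after sodium give larger [M+2Na−H]⁺ areas afterwards. Your sum mixes signals that move in opposite directions.

Prepare each 100 µL of plasma with 300 µL of cold acetonitrile and centrifuge. Load the supernatant on a 30 mg Oasis MCX cartridge conditioned with methanol and water, saving the flow-through. Elute with 500 µL of methanol and then 500 µL of 1:1 methanol:water, each containing 0.0125% ammonium hydroxide. Dry the three fractions together and redissolve in 100 µL of 90% acetonitrile. Include an extraction blank so cartridge plasticizers stay out of the model.

For every batch, divide cleaned-pool areas by precipitated-pool areas. Use the sodium formate band at m/z 226.95 for salt removal, expecting a ratio below 0.1. Assess each predictor's [M+H]⁺ and [M+2Na−H]⁺ separately. Arginine can roughly halve, so measure it from precipitated plasma.

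Pass batches in which the cluster collapses and the targets gain, including those with rising adducts.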